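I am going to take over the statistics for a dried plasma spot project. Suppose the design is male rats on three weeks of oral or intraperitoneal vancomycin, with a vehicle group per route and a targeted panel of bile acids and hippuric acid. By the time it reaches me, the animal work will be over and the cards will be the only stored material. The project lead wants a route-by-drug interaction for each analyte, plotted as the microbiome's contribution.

Repeated intraperitoneal vancomycin lowers circulating hippuric acid and secondary bile acids in male rats, so the injected group can look partly like the oral one. Drying the plasma on cards does nothing to change that.

Written out, the requested interaction is (oral drug − oral vehicle) − (injected drug − injected vehicle). It is a subtraction under another name. Nobody has established whether the injected response comes from bacteria or the host, and if it is bacterial, a small interaction could conceal a large microbiome effect.

To justify that label, I would want feces from injected and vehicle rats, taken before dosing, around day 7 and at the end, and tested for drug and bacterial changes. I will have none. Could taurine-conjugated primary bile acids stand in? A rise would suggest gut exposure, but flat values would not clear the arm.

So I will drop the interaction plot. For each analyte, I will show two log10 differences with confidence intervals, each route against its own vehicle, and label them as the effects of oral and intraperitoneal vancomycin.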